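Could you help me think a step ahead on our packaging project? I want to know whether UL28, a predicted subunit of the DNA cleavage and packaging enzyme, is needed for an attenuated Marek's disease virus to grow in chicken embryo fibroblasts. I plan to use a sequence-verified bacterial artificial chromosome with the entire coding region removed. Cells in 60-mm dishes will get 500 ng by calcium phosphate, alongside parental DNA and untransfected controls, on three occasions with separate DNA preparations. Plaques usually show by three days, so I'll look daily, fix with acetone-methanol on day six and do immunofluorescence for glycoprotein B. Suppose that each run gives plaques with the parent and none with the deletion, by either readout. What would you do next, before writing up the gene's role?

Let's ask what else could leave us with empty dishes. Calcium phosphate is inefficient and pipetting can shear a large BAC, so might a viable mutant simply never get started? The parent faces the same handling and works every time. If it gives even ten plaques per run, we would need roughly tenfold worse delivery across three separate mutant preparations for zero to be plausible. This virus also spreads directly between cells, so one productive cell can found a plaque, and we allow twice the usual time.

Could we be hiding plaques? Acetone-methanol extracts lipids and can alter epitopes, but the parent shows that glycoprotein B remains detectable, and our live observations precede fixation. We may even see isolated positive cells with the mutant, since late protein expression doesn't require packaging.

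Then we have the deletion itself. UL28 lies immediately upstream of the glycoprotein B gene, so removing it could disturb that essential neighbour's regulatory sequences. Sequencing cannot exclude this, although loss of a conserved terminase subunit is already sufficient to explain the result.

Our likeliest reading is therefore that UL28 is required for growth in these fibroblasts, and our next step is rescue. We would restore UL28 in the mutant BAC and expect parental plaque formation, then supply UL28 in trans, in enough cells to support spread, to separate protein loss from an effect on the neighbour. With rescue, we can write that it is essential in this culture system. Cleavage and packaging remain its predicted role until we examine genome termini or capsids.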